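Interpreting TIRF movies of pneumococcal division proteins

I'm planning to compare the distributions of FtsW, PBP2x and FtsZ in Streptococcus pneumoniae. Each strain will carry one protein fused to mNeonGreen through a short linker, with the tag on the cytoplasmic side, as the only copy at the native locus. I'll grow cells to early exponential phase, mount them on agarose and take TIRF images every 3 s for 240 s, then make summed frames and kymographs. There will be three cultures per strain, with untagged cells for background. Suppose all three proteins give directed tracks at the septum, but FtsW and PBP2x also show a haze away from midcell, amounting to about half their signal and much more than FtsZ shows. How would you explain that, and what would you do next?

My starting point is that FtsW and PBP2x are membrane proteins. Molecules outside active septal complexes should diffuse in the membrane, within reach of the evanescent field, and blur into a haze when frames are summed. Unassembled FtsZ is cytoplasmic, where TIRF excites it less efficiently, so the contrast makes physical sense.

If that reading proved wrong despite clean controls, what would I have missed? Untagged cells account for autofluorescence, but cannot reveal mNeonGreen clipped from a fusion. With the tag facing inward, released fluorophore would stay in the cytoplasm, and imaging every 3 s could not distinguish its motion from membrane diffusion. Cells might even grow normally, because the clipped protein could still work.

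How much clipping would that take? To supply half the signal from the less well illuminated cytoplasm, roughly half or more of the fluorophore would need to be free. That would have to happen with two different fusions while largely sparing FtsZ with the same tag. Short linkers, native expression and early exponential growth give me no particular reason to expect this, and the directed tracks show that tagged protein reaches working complexes. A little cleavage is possible, but it is unlikely to account for most of the haze.

I would explain the haze as a substantial pool of FtsW and PBP2x diffusing in the membrane outside the septum, alongside a septal pool whose directed movement is consistent with cell wall synthesis. Half the TIRF signal need not mean exactly half the molecules. Next I would track sparse single molecules at roughly 20–50 ms per frame, expecting slow, undirected membrane motion away from midcell and occasional capture into septal tracks. Free mNeonGreen would move far faster. I would also take midplane images, expecting a peripheral outline, and run a routine anti-mNeonGreen blot to document full-length fusions.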